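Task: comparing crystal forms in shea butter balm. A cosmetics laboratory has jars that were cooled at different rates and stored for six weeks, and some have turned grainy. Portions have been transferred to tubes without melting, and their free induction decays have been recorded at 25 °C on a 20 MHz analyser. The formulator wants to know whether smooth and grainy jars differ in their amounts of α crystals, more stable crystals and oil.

Record a combined FID-CPMG decay and fit it with bounded families of curves, keeping α narrow and giving β/β′ extra fast exponentials. Avoid using a single curve for each phase. One sinc tends to leave some β/β′ unexplained, and the α Gaussian can then claim a tenth to a quarter or more of the signal without any α being present. Suspect this in older fits whose α time constant is 8–10 µs.

**Acquisition.** Collect roughly 100 µs of FID, then echo until the oil signal has died away, which helps resolve soft material from true liquid. Use replicate tubes, because low solids can mean several percentage points of scatter.

**Model.** Represent α by exp[−½(t/T)²] at 20 equal steps across 11–13 µs. Represent β/β′ by exp[−½(Bt)²]·sin(At)/(At) at 40 equally spaced A values across 0.145–0.190 rad/µs, together with exp(−t/T) at 100 logarithmic steps across 17–45 µs. Include two more exponential families of 100 logarithmic steps each, spanning 50 µs–2 ms for semisolid and 2 ms–1.2 s for liquid.

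**Calculation.** Set B by minimising residuals on a well-crystallised, stable sample, and leave it unchanged afterwards. Start near 0.060–0.067 µs⁻¹. Run non-negative least squares on the full decay, varying nothing but amplitudes. Express each class as a share of their sum, merging the two β/β′ families and quoting semisolid apart.

**Cross-check.** Describe the FID alone by S·exp[−½(t/T)²]·sin(At)/(At) + L·exp(−t/TL), with positive, freely varying parameters. M₂ = 1/T² + A²/3 lies around 0.007 µs⁻² for α and 0.014–0.016 µs⁻² for β/β′. A high value argues against a mostly α solid.

**Limits.** These ranges come from cocoa butter and are only semi-quantitative even there, so check smooth and grainy shea by X-ray diffraction. If the graininess reflects a change from β′ to β, this measurement cannot resolve it.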